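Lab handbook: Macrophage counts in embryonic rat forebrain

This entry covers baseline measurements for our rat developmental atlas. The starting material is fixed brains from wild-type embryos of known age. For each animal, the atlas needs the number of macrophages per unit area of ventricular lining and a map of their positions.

A quick count from cryosections risks showing too few cells on the lining and too many in the cavity. Exposed macrophages can detach during processing, whether sections are mounted or floating.

1. Embed the unopened brain in agarose, keeping the lining sheltered.
2. Cut vibratome slices of about 500 µm to leave an undisturbed interior.
3. With minimal handling, drip fresh agarose over each slice. This is the essential step, as it secures cells in the opened cavity. Try 2–3% low-melting agarose near 37°C.
4. Set the gel under a coverslip to flatten it, then remove the glass.
5. Stain within the gel for CD206 and Iba1 to identify macrophages, and ZO-1 to trace the lining. Pilot incubations of one to three days, since penetration is slow.
6. Take confocal stacks at evenly labeled depths, avoiding cut faces. Divide attached cells by lining area, listing unattached cells separately.

The supporting evidence is slim and comes from reporter mice. Before accepting rat counts, validate the markers and inspect for bare patches, clumps and cells on the glass.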